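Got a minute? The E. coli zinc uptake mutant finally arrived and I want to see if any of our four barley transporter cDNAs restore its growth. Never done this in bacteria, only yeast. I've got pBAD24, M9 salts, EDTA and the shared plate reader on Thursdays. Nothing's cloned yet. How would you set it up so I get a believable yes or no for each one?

I'd compare induced growth under zinc limitation with empty vector and an inactive insert, after finding conditions that separate the mutant from its parent. Check the genotype first: a znu zupT double mutant gives the cleanest background, and a strain that consumes arabinose complicates induction.

- Clone each coding sequence into pBAD24, removing any predicted organelle targeting peptide. Keep 0.2% glucose in the cloning media to limit toxicity, and sequence the inserts. Include E. coli zupT or the deleted znu genes as a positive control. Make one frameshifted cDNA too, since an empty vector occasionally harms its host, making any insert look helpful.
- While cloning, use a Thursday to test mutant and parent in M9 with 0.4% glycerol and twofold EDTA steps from about 5 to 500 µM, plus none. Choose the lowest dose that clearly separates them. Use plasticware, since glass leaches zinc. Read every six minutes and check, without ampicillin, that the mutant grows similarly with and without vector, with no early dip.
- For the assay, grow three transformants each in M9 glycerol, wash twice and start at OD600 0.02 with ampicillin. Test 0, 0.002, 0.02 and 0.2% arabinose for 24 hours, then repeat the best dose on two more days, including wells with zinc slightly exceeding the EDTA.

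Call it yes if a construct reproducibly beats both negative controls when induced and added zinc closes the gap. A no is weaker, because plant transporters often express poorly in E. coli. Retry negatives at 30°C, check a tagged version by western, and fall back on zrt1 zrt2 yeast.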